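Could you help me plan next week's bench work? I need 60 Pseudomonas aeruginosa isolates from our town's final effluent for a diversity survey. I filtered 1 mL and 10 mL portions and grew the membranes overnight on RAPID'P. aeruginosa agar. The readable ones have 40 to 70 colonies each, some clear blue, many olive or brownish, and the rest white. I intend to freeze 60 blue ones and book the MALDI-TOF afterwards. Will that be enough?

Pick about 90, and include the olive and brownish ones. In effluent, most real P. aeruginosa have a brown tinge, while plain blue or green colonies are usually something else.

Before freezing, streak each straight onto fresh RAPID'P. aeruginosa agar, up to eight per plate, and incubate at 41.5 °C for 21 ± 3 hours. Keep whatever returns blue, green or brown. Expect to lose about a quarter, almost entirely other organisms that managed to grow only on the membrane. Identify the survivors by MALDI-TOF. These yields rest on limited evidence, so adjust after your first batch.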